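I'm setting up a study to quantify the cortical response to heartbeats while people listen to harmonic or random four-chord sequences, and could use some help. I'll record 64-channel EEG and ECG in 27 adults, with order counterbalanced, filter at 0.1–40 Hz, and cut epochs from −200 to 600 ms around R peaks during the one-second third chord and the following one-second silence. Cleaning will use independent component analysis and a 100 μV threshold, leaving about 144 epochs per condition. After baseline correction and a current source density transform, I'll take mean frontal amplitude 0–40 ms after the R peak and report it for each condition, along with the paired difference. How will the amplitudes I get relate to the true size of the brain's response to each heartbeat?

At 0–40 ms after the R peak, the heart's own electrical field reaches the scalp at its strongest. It is locked to every epoch, so averaging preserves it, and it usually passes a 100 μV threshold. Independent component analysis and current source density reduce it without reliably eliminating it. Meanwhile, that beat's pressure pulse has not yet reached the arterial baroreceptors, and cortical responses are usually measured at roughly 200–500 ms.

The paired difference cancels the artifact only if cardiac activity matches between conditions. Use a later window and compare the ECG across conditions. As planned, your amplitudes will mostly reflect residual cardiac field and will not estimate the brain's response.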